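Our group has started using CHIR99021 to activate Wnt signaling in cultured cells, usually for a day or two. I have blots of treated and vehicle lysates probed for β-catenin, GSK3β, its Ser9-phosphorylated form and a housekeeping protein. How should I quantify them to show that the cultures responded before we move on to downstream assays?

CHIR99021 can reduce the abundance of GSK3β as well as its activity, as it does in SH-SY5Y cells at 10 µM for 24 hours. Responding cultures therefore need not match vehicle in total GSK3β, and that band cannot serve as a loading reference.

Establish loading with GAPDH or a total-protein stain. Divide each of your three targets by that reference, then divide each treated value by its matched vehicle value. Accept cultures with increased β-catenin and comparable loading, and state in the protocol that lower GSK3β is allowed.

Keep phospho-Ser9 descriptive, since inhibition does not depend on it. Loss of total protein alone can inflate phospho/total, so always present the numerator and denominator too.

Take your β-catenin threshold from several independent pilots, ideally verified by AXIN2 or a Wnt reporter. It should exceed vehicle scatter, accept verified cultures and reject vehicle-only pairs. The GSK3β decline is not universal, so use it as support only if your pilots reproduce it. When all bands weaken together, suspect a technical fault.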